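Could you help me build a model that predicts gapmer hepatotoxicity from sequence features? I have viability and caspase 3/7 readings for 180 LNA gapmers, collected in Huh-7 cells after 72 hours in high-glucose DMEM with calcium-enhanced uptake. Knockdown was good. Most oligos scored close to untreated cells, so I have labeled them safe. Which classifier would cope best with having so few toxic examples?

Recheck the labels before choosing a classifier. Glucose lets hepatoma cells withstand mitochondrial injury through glycolysis, so your safe class may contain hepatotoxic gapmers despite good uptake.

Rescreen for two to five days in glucose-free DMEM supplemented with 10 mM galactose, 10% FBS and 9 mM CaCl₂. Forcing respiration can make death and caspase activation much clearer. Normalize to healthy oligo-free wells in that medium. Validation with gapmers is sparse, so first verify that oligos with known mouse outcomes separate correctly. Then relabel from the galactose concentration responses and train your model.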